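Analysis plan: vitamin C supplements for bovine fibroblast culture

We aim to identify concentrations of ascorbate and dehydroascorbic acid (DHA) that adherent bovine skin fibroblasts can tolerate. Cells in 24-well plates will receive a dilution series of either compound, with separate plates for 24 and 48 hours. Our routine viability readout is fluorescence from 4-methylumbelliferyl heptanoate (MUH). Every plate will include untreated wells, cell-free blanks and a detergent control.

No dose will be classed as tolerated on fluorescence alone. MUH measures total esterase activity, which follows cell number only while activity per cell is constant. In glioblastoma cells it can miss a substantial DHA effect while detecting ascorbate toxicity. That evidence is narrow, so we will check whether fibroblasts behave similarly.

Immediately after reading MUH, we will wash the same wells twice with cold PBS and fix them in 10% trichloroacetic acid for 30 minutes at 4 °C. Rinsed, dried wells will be stained for protein with sulforhodamine B (SRB), washed in 1% acetic acid and dried again. We will dissolve the dye in 10 mM Tris base and record absorbance at 520 nm minus 620 nm. Parallel wells will provide cell counts.

Both assays will be reported at every dose as 100 × (treated − blank) / (untreated − blank). Falling SRB and counts will override unchanged fluorescence, although any claim of killing will require a dead-cell stain. Later work may use MUH alone for the compounds and doses where it matches counts.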